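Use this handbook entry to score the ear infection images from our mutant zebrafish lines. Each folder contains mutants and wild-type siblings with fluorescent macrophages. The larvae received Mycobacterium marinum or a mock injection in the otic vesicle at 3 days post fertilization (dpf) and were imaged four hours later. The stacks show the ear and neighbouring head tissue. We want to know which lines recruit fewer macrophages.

1. Confirm the age at injection. At 4 dpf, macrophages tend to collect around the vesicle, so the neighbouring tissue must be scored too. These larvae were injected at 3 dpf, when cells enter readily enough for the usual interior count.
2. Trace the vesicle wall and count the macrophages within it. The wall provides a clear boundary, and no extra region is needed.
3. Subtract each genotype's mock mean from its infected mean, because the injection itself attracts some cells.
4. Compare these differences between mutants and siblings to identify reduced recruitment.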